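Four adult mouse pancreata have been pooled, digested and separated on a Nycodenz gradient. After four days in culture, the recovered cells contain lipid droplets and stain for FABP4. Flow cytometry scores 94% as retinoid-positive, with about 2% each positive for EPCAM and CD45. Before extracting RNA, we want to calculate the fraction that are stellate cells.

Reporting 94% would assume that only stellate cells pass the retinoid gate. However, digestion also releases surface mesothelium, which can share the gradient band.

Let f, m and o be the fractions of stellate-type fibroblasts, mesothelium and other cells, with probabilities a, b and c of passing. The measured fraction is R = af + bm + co. If a and b approach one and co is small, R approximates f + m. With mesothelium near a third, true purity would be only about 60%. That much is possible, though evidence on its frequency is slight. Droplets, FABP4, EPCAM and CD45 do not resolve the sum.

We therefore need separate measurements. Co-stain the day-four culture and estimate f = SCA1-positive fibroblasts / all nucleated cells, and m = GPM6A-positive cells / all nucleated cells. Support f with Dpt and Ly6a qPCR, and m with Msln and Upk1b.

If m is appreciable, reduce b by requiring SCA1 in a retinoid-positive sort that excludes F4/80, CD31 and CD45. Remeasure, provisionally aiming for f ≥ 0.90 and m < 0.05.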